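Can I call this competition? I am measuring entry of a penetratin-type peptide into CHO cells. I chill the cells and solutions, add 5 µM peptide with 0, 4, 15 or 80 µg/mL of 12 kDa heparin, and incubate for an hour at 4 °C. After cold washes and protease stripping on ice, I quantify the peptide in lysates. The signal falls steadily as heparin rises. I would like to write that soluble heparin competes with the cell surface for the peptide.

Whole-cell uptake measurements add together peptide that crosses the membrane directly and peptide taken in by endocytosis. The second route can make heparin experiments misleading. At 37 °C, when peptide outnumbers the binding sites on long chains, large complexes can form and uptake can rise severalfold, probably because cells endocytose them. Low doses can also inhibit, so warm experiments need a series spanning peptide excess and heparin excess.

Your cells stayed cold throughout, which blocks endocytosis. Even if your lowest dose forms aggregates, that route is closed to them. What remains is direct translocation, which appears to need membrane-anchored heparan sulfate, and soluble heparin is expected to inhibit it.

So yes, read your curve as ordinary competition. Divide each value by your peptide-only value at 4 °C, plot that against dose with the variation between replicates, and state the temperature in your conclusion. The result is consistent with entry through surface heparan sulfate. To claim that heparan sulfate specifically is required, use heparinase-treated or deficient cells, as you normally would.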